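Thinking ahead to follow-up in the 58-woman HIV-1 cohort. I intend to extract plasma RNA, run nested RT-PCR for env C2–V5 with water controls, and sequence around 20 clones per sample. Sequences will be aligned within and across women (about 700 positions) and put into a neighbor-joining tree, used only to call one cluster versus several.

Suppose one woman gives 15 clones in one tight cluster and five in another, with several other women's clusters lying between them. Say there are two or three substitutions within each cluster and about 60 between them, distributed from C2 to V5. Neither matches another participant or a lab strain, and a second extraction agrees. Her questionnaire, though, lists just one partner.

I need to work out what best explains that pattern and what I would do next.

The best explanation is dual infection with two distinct HIV-1 strains. The clusters differ by roughly 9%, against about 0.4% within each, and other women's viruses separate them. Diversification from one founder should keep her sequences together. The repeat extraction and lack of matches argue against contamination.

Misaligned indels in V4 and V5 could inflate distances, but the differences would then bunch in those loops. Here they extend through readily aligned C2, C3 and C4, so realignment could shift a few without merging clusters 60 substitutions apart. The two-cluster call stands.

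One reported partner is compatible with this. That partner could have carried both strains, or there could have been an earlier or unreported exposure.

Next I would record her as dually infected and sequence earlier and later samples. One strain followed by the appearance of the second would support superinfection, while both at the earliest infected visit would suggest coinfection or superinfection before sampling. I would also review her viral loads and, with consent, revisit exposure history and seek a partner sample.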